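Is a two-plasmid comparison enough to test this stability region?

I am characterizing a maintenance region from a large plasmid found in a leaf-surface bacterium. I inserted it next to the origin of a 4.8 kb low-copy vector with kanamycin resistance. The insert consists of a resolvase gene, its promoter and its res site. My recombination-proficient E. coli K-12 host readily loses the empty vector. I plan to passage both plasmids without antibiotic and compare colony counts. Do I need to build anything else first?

Cloning a region straight into an unstable vector is the usual test, and it can mislead when the region encodes a protein that spreads along DNA. Type IA partition cassettes are the familiar case. Their ParB moves outward from parS and can shut down neighboring vector genes, hiding real stabilization. The remedy there is a lac operator on each side, together with plasmid-borne lacIq to keep the operators occupied.

What you have cloned is just a resolvase and its site. The enzyme binds at res and converts plasmid multimers into monomers. With no ParB or parS present, there is no spreading to contain, and your two plasmids are enough to begin.

1. Pick three separate transformants for each plasmid and grow them overnight with kanamycin.
2. Pellet the cells, resuspend them without antibiotic and spread dilutions on plain agar. These plates give your starting values.
3. Transfer 10 microliters into 10 mL of drug-free broth and grow back to the previous density. The number of generations is log2 of the dilution factor, so this is about ten.
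4. Repeat until you reach 40 generations, spreading samples on plain agar at 20 and 40.
5. For every sample, patch at least 100 randomly chosen colonies onto kanamycin agar and then onto plain agar.
6. Divide the number that grow on kanamycin by the number that grow on plain agar, and plot that fraction against generations for each culture.

Read the curves at face value. Reproducibly slower loss with the insert means that it stabilizes your vector. Overlapping curves mean that it gives no detectable benefit with this vector and host. Resolution only helps to the extent that multimers cause the loss, so stay with your recombination-proficient strain, and run uncut plasmid on a gel to see whether the insert shifts it toward monomers.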